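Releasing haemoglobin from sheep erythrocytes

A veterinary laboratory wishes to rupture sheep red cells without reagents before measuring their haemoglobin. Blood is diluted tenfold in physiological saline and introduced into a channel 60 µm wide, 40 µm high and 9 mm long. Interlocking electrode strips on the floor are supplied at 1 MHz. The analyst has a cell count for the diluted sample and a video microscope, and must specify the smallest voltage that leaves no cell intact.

The measurement must be made while the suspension is flowing. In saline at this frequency, cells are repelled from the intense field at the strip edges by negative dielectrophoresis. In a resting sample they gather over the strip centres and survive, whereas a stream forces them past successive edges. Watching stationary cells therefore gives an inflated threshold or none at all, and prolonged exposure may rupture them by heat.

1. Calculate the mean speed from the flow rate Q as u = Q/(width × height), aiming initially for 1–2 mm/s. Here, 13 µL/hr gives 1.5 mm/s, and the transit time, length/u, is 6 seconds.
2. Pump unpowered for at least 10 seconds, until the stream is steady and whole cells are leaving.
3. Without interrupting the pump, apply the highest planned voltage. Record the inlet and outlet, ideally at widened sections where cells slow down.
4. Allow several transit times, since fluid near the walls lags.
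5. Score lysis as complete when moving cells or their streaks are visible at the inlet and absent from the outlet. Disregard cells previously stuck to walls, and inspect the array to exclude trapping.
6. Remove the power, verify that cells return, and let the device cool.
7. Repeat at settings roughly 1 V lower each time until survivors appear. The lowest clearing voltage is the threshold.
8. Repeat the series at other speeds, expecting faster streams to need more voltage. Tabulate each threshold with its speed and geometry.

Follow the outlet temperature throughout. Red cells deform near 50 °C and rupture near 55 °C, which a chip can reach within about a minute, so reject runs approaching 50 °C.

Visual scoring can miss rare survivors, so count cells in the effluent at the chosen setting. This matters especially in taller channels, because the field weakens with height and it is uncertain how reliably cells are carried down into it.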